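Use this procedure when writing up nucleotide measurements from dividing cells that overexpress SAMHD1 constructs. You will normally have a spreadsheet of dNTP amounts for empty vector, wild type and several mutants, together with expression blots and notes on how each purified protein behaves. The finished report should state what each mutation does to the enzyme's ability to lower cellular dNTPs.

A rushed report would label every biochemically inactive mutant a null, then blame low dNTPs in the D137A sample on a plasmid mix-up or poor extraction. That could discard a real result, because regulatory mutants can retain activity when overexpressed in cells.

1. Record whether each mutation affects catalysis or regulation, since this sets the expectation. Active-site mutants should leave pools about as high as vector does. D137A, an allosteric mutant, should lower them partway, while T592 variants should lower them about as far as wild type does.

2. Look for a catalytic mutant such as D207N with a comparable band on the blot. If there is none, repeat the experiment with one. D137A cannot stand in for it, because a null control must be unable to hydrolyze dNTPs in the cell.

3. For each nucleotide, divide the vector-minus-mutant difference by the vector-minus-wild-type difference. Report this ratio, R, as retained depletion, with zero meaning none and one matching wild type. Avoid calling it percent activity, as pools also respond to supply and demand.

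4. Calculate uncertainty from separate transfections, and test each mutant against both references. Being weaker than wild type does not make a mutant inactive.

5. Verify that the catalytic control scores about zero, and reproduce the order with another dNTP assay. Otherwise, an apparent partial effect could be technical.

6. When a mutant scores above zero, reduce expression toward native levels and repeat in a knockout line. Excess protein and assistance from endogenous subunits are possible causes that still need testing.

7. Keep conclusions about other phenotypes tied to their own measurements. Loss of LINE-1 restriction, for example, does not prove that hydrolysis has stopped.

8. State the cell line and expression level, and pilot the panel whenever either changes. Support for this ordering is thin and laboratories do not all agree, so confirm it in your own system.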